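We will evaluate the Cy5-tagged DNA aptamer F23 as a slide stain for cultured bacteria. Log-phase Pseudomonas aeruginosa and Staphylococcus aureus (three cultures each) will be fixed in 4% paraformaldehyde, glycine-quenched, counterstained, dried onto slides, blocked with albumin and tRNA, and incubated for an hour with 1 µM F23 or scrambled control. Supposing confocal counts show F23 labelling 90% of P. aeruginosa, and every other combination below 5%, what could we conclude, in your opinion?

The first consideration is whether the probe could run out or bind too slowly. A drop of roughly 50 µL at 1 µM holds 3 × 10¹³ aptamers, whereas a million cells with a generous 10⁵ sites each offer only 10¹¹. At a rough association rate of 10⁵ per molar per second, binding takes tens of seconds, and diffusion through the drop takes minutes to tens of minutes. Neither supply nor time plausibly explains the negative S. aureus.

Fixed, dried P. aeruginosa might instead take up DNA or Cy5 indiscriminately, more readily than thick-walled S. aureus. However, the scrambled probe carries the same dye and charge, and labels under 5%. Nonspecific uptake would have to differ greatly between two similar oligonucleotides to produce this gap, which is unlikely after blocking.

The result would therefore show that F23 stains fixed, log-phase P. aeruginosa in a sequence-dependent way and distinguishes it from S. aureus, with more than an eighteenfold difference in labelled fraction. That supports its use as a slide stain under these conditions. The identity of its target, its affinity and its performance on live cells, other strains or other Gram-negative species would remain separate questions.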